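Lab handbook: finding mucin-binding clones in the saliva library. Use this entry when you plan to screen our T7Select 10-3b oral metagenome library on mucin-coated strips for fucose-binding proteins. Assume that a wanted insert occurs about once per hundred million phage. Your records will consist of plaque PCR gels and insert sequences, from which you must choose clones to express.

1. Reserve time for eight rounds. A fucose binder this scarce takes six or more to reach about 10% on mucin, so picking after three or four will probably miss it.
2. First pan a known binder spiked into insertless phage at several ratios, including 1:10⁸, because other binders' rates aren't established. Record by plaque PCR which round brings it to about 10%. If it never appears, review coating, washing and elution.
3. Load about 3,000 copies per library clone so that rare inserts are represented. Bind overnight at 4°C initially, then for two hours at 37°C in later rounds, shaking at 100 rpm from round six.
4. Swap between 3% BSA and 5% skim milk every two rounds to discourage blocker binders.
5. Wash six times with Tween-containing buffer and three times without. Elute with 100 mM fucose for an hour at 37°C, which enriches a fucose lectin better than 1% SDS.
6. Sequence recurring inserts and assay the purified proteins, since some enriched clones do not detectably bind.
7. Keep going through early negative gels. Finish all eight rounds, adding more if the control needed them.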